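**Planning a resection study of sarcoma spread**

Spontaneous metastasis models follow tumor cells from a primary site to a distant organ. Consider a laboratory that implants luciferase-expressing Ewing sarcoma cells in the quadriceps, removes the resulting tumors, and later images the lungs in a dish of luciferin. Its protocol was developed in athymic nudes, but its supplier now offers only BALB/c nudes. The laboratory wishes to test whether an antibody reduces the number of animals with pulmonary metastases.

This study should be scored and powered on histology from the outset. Host strain can alter the size of metastases without evidently altering their incidence. In BALB/c nudes, plan for almost no luminescent lungs, even though 50–60% of controls may carry microscopic deposits. Larger groups cannot compensate for lesions below the detection threshold, and longer follow-up is no assured remedy.

A pilot of about ten untreated animals, ideally with the former strain for comparison, establishes the baseline. Primaries are resected at a matched 0.8–1 cm³, with delayed surgery suggesting smaller metastases. Every lung is imaged, fixed and examined in evenly spaced hematoxylin and eosin sections. Incidence, focus number and lesion size are recorded separately. Doubtful foci require a human tumor marker, and negative lungs require further levels, with denser sampling if tumor emerges.

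At 80% power and two-sided 5% significance, detecting a histological reduction from 60% to 20% takes about 23 evaluable animals per arm.

These expectations rest on one cell line, and reports elsewhere are mixed. Verify them locally by finding the proportion of histologically positive lungs that emit detectable light.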